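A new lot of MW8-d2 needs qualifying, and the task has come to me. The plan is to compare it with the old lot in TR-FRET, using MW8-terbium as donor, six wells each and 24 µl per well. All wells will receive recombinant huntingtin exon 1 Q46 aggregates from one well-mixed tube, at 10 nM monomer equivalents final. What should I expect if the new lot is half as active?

Aggregate preparations vary, but sharing one tube removes that worry. I'm more struck that we're judging a reagent on very little target. A weak reagent can only reveal itself where a good one gives signal, and without a wash that may take a lot of antigen, probably because paired labels have to outshine the free ones.

So I expect both lots to read about blank, whatever their quality. I could pass a poor lot because it matched the old one.

The fact to remember is that MW8/MW8 TR-FRET has a floor near 40 nM, with about two logs above it. Its picomolar reputation comes from washed electrochemiluminescence. I'll compare the lots at about 500 nM, with 4 ng donor and 40 ng acceptor, four times the amounts for a 6 µl well. I'll also titrate each twofold from a few micromolar to 20 nM, since different labelling could shift the detection limit.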